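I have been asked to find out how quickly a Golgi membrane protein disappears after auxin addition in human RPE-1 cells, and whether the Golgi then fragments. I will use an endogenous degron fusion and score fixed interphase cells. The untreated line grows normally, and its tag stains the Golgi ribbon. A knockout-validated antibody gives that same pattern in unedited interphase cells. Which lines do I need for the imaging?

Normal growth alone wouldn't tell me that the fusion is in the right place. A putative Toxoplasma transporter appears misplaced in a healthy degron line, and whether human proteins do likewise isn't established. If the fusion were my only evidence of location, I would image a small-epitope knock-in beside it.

Here, though, the antibody independently locates the native protein, and the fusion matches it at the stage I will score. There is no shift to resolve. I will use the one degron line for both imaging and depletion, with the usual depletion controls.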